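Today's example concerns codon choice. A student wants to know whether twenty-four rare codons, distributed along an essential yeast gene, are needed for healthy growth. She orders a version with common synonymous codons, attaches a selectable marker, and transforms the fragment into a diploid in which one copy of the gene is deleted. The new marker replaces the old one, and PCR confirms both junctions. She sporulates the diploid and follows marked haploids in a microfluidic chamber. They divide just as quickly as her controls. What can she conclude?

So far, she can conclude that cells with her marker in the right place divide normally. You may feel that all twenty-four changes had to arrive together, because the deleted chromosome had no coding sequence. But remember the other chromosome. It carries the original gene, and recombination or repair can copy stretches of it into the incoming allele. Neither junction PCR nor the supplier's sequence report would reveal that.

Now notice the direction of the error. Restoring original codons pushes growth toward normal. If the fully recoded gene is lethal, her living haploids will be the ones that lost critical changes or were otherwise rescued. Neither the mechanism nor the frequency of these losses is well established, so she has to check her own cells.

First, and above all, she amplifies and sequences the entire gene from the haploids she filmed, including descendants of several independent transformants. She ticks off every codon, taking particular care near fragment ends and far from the marker. Mixed peaks suggest an additional wild-type copy.

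Second, she examines tetrads for four living spores, two of them marked. If the marked ones die, she sequences the integrated allele in their diploid parent. That may be her complete construct.

Third, she labels each strain with the changes it really has. A codon that went back is untested, and going back is no proof that it matters.

Fourth, if the same positions keep returning, she avoids integration. She puts the recoded gene with its native promoter on a centromeric plasmid, transforms the heterozygous diploid, sporulates it, and picks haploids with both deletion and plasmid. She verifies the allele again. Since copy number varies, her control is the original gene on that same vector.

Finally, she repeats the imaging, measures protein abundance, and tries sensitized backgrounds. If division is still normal, the rare codons she verifiably replaced are unnecessary under those conditions.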